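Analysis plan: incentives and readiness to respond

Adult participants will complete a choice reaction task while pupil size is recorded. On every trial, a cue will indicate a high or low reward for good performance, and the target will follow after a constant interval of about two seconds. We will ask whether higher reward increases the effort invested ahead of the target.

Because the pupil lags behind last-moment preparation, dilation rate can reveal reward effects that mean size against a pre-cue baseline misses. We will therefore compare least-squares slopes of cleaned pupil size against time, fitted per participant and condition from about −700 to +300 ms around target onset. The start will be fixed beforehand at the pooled trace's final rise, and the end moved to +200 ms if a light reflex is possible. As this window is tentative, we will check linearity and nearby windows. Size will remain secondary.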